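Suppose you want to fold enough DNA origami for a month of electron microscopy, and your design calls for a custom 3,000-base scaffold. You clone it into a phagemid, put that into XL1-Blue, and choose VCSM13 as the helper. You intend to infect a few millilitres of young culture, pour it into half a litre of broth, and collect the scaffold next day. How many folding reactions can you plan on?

You can't count them from the flask's volume, because a night of growth doesn't guarantee scaffold. Consider a related pairing, DH12S with M13KO7. There, infection at OD600 0.05–0.1 gives several-fold less ssDNA than infection near 0.6, where yield plateaus. Dilute the infected cells, as you were about to, and you can end up with nothing detectable. Heavier doses of helper don't bring it back.

Your strain and helper might be more forgiving, and even laboratories asking this same question get different answers. So spend one night finding out. Infect duplicate 20 mL cultures at 0.1 and at 0.6, with three phage per cell. Two hours later, dilute a portion of each dense culture as you had intended. Select and grow overnight, precipitate particles from equal volumes of supernatant, digest with proteinase K, and run a gel against a known amount of ssDNA.

If the lanes look alike, keep your plan. If the dense, undiluted culture wins, grow the entire half litre to 0.6 before infecting, and budget your folding reactions from that yield.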